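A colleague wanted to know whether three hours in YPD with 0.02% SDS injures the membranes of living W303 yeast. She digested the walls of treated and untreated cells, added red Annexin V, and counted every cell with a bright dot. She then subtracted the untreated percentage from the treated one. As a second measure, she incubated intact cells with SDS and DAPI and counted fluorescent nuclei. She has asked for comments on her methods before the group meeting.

The Annexin V experiment needs repeating with a chitin stain. Healthy mothers can display phosphatidylserine at their bud scars, so her raw count includes uninjured cells. Her subtraction does not rescue it: a mother that gains a wound was positive already, and SDS may alter how common mothers are.

She should add Calcofluor white after Annexin V and focus through whole cells. Dots over ring-shaped chitin should be ignored, while dots over compact chitin spots should count, since chitin gathers at wounds too. Her result is then the percentage of all scored cells bearing a dot away from scars, with lysed or uniformly bright cells listed apart. Support for scar staining is still slim, so she should see how often untreated W303 shows it.

Her DAPI count probably errs low, as wounds seem to shut before much dye enters. She should compare 15-minute incubations with SDS, 20 mM EGTA, both and neither. A severalfold rise only with both would support calcium-dependent resealing, though possible sensitization by EGTA prevents an exact rate.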